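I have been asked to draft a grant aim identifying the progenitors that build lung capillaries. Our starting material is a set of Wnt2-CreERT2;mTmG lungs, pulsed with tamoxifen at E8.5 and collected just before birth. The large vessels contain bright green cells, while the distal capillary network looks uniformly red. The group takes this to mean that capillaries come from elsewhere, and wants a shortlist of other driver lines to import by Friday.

The whole aim rests on that negative, so I need to test it before choosing mice. Rosa26 reporters can differ more than tenfold in recombination after a single pulse, and with this driver the dimmer R26R-EYFP labels far more cells than mTmG. Bright proximal vessels do not show that we would catch a distal contribution. In fact, E8.5 Wnt2-positive progenitors do make capillary endothelium, which mTmG can miss. My first proposal must be to retrace with EYFP.

I will cross driver heterozygotes to EYFP/mTmG mice, so that littermates with either reporter share one tamoxifen exposure. By flow cytometry, I will divide EYFP-positive or GFP-positive cells by live cells. The ratio between reporters varies widely, so I will calculate it separately within each of several litters.

If we can breed embryos carrying both alleles, I will confirm the difference there, using spectral cytometry or dedicated filters to separate GFP from YFP. For sections, I will boost the signal with anti-GFP. That antibody binds both proteins, so those sections must come from single-reporter embryos.

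Next I will search thick confocal sections for sparse labeled clusters that are endomucin-positive and VWF-negative. For each reporter, labeled capillary cells divided by all labeled cells will give me the capillary share. I also need an independent endothelial marker such as ERG, a check of where the driver is expressed at E8.5, and tamoxifen-free controls for leak.

Could I simply scale up our old counts? No, the evidence for the size of the gap is too thin, and the apparent mix of fates changes too. Even EYFP misses cells, so its labeled fraction of capillaries will be a lower bound. Other sources remain possible, but red cells do not demonstrate them.

Friday's draft will say that we detected no capillary labeling and that limited recombination prevents us from excluding a contribution. The imports can wait.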